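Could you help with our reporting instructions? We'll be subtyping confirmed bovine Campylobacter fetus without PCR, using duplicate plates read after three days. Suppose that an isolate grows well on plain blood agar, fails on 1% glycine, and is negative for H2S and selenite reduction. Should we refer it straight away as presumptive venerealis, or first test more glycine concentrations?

You're relying on one threshold, which invites the question of whether unusual cases could land on its wrong side. That happens when a demand for 50% inhibition makes a partly effective HIV antibody look inactive.

For such a rule to lose a true case, though, it has to reject it. With glycine, the danger concerns isolates that grow: venerealis can tolerate up to 1.1%, so growth at 1% can get it dismissed as subsp. fetus, a name that requires growth above 1.1%.

Your isolate would already be inhibited at 1%, with the plain plate showing that the inoculum was viable. Higher concentrations would add nothing, and both negative reactions agree with classical venerealis. Take your first option: state the concentration tested, report presumptive subsp. venerealis, and refer it for the usual genetic confirmation.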